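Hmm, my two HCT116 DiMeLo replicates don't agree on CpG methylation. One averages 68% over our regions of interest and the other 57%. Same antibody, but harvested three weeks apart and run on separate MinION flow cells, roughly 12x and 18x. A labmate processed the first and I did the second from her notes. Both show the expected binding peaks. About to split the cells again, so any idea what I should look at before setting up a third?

I'd suspect the processing first, since a different model, software version or probability cutoff can easily shift methylation by 11 points. Rerun both raw datasets through one pipeline, then compare only CpGs covered at least five to ten times in both. Across many regions, 12x versus 18x shouldn't cause that gap by itself.

If it persists, compare m6A levels. Adenine labelling can distort nearby CpG calls, particularly with Megalodon's all-context model on R9.4.1, so two preps with good peaks may still disagree if one was labelled more heavily. A gap concentrated in peaks and shrinking on lightly labelled reads points to this. If that's your setup, re-call CpGs in both with Nanopolish or nanoHiMe, which tolerate m6A much better. Otherwise, mask CpGs within about five bases of m6A calls and compare again. Check too that both runs used the same flow cell chemistry and had similar read quality.

A real culture difference comes third, as HCT116 methylation is usually fairly stable over three weeks. Suspect it if the gap survives in unlabelled regions, then check passage, confluence, mycoplasma and stock identity, especially if your lab keeps DNMT knockout lines. EM-seq or a few bisulfite amplicons on leftover DNA would settle it.

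Go ahead and split the cells, but hold the third prep until you've reanalysed. When you do it, have your labmate alongside to catch unwritten steps, match cell numbers and labelling time, use fresh SAM, and freeze an untreated pellet as a methylation reference.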